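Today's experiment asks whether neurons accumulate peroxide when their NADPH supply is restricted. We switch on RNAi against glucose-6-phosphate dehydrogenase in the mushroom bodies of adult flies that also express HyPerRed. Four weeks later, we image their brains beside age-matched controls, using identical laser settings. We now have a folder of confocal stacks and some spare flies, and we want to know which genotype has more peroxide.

You will want to compare brightness. But weeks of disrupted redox metabolism can extinguish a protein sensor, beyond the fading that comes with age. Your most stressed brains could be your darkest, and age matching cannot fix a loss that depends on genotype.

So first prove that the sensor works. Image each genotype at several ages, beginning around day five, with sensorless brains to define background. At every age, permeabilize some brains and apply 600 µM peroxide, then 10 mM pyruvate. Those doses come from larval tissue and may need adjusting. The signal should rise and then fall. Compare only ages at which all groups are visible and responsive, and report dark brains as unmeasurable, with counts per genotype.

For week four, fix your spare flies' brains, stain for 4-hydroxynonenal, and divide by N-cadherin staining in a defined region. That measures lipid damage rather than peroxide, but it needs no sensor.

Could you score darkness itself as stress? No. Evidence for this fading is thin, and its cause and onset remain unsettled.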